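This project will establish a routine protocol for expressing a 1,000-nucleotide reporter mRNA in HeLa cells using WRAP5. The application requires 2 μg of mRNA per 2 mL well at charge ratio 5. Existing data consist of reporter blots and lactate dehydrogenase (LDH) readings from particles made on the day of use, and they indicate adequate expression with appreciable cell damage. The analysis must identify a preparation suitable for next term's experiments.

The main variable will be time since mixing. Assembled particles can become much gentler during refrigeration and still express well, so testing only fresh preparations could wrongly rule out this dose.

We will use 3 nmol of WRAP5 per microgram of mRNA, dilute both to equal volumes in 5% glucose, and pipette the mRNA into the peptide. After standing for 30 minutes and five minutes of sonication, the mixture will spend 30 days at 4 °C. Reserved peptide and frozen mRNA will supply a fresh control. Light scattering before use should show diameters of 50–90 nm and polydispersity around 0.4 or below.

Both preparations will share one plate, with four serum-free hours before serum is added to 10%. At 24 hours, we will calculate percent LDH release as 100 × (treated − untreated) ÷ (fully lysed − untreated). Lysates will share one blot, because separately normalized blots cannot establish equal potency.

We will adopt aged particles if release is lower, ideally well under 20%, with adequate expression. Collapse of both signals will suggest lost material. Supporting evidence is thin, so we will repeat with independent batches.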